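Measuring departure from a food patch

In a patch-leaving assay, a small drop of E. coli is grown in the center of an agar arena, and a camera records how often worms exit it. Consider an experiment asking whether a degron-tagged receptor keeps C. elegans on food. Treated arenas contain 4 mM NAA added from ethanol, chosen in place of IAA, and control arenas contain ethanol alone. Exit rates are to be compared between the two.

The patch grows on the auxin itself. At this dose, ethanol-dissolved NAA, like IAA, can yield less food than its water-dissolved potassium salt, K-NAA, and worms leave sparse patches more readily. Form and solvent are therefore experimental variables. Because the evidence on lawns is only qualitative, inspect equally inoculated patches on plain, solvent and auxin agar, and supply equal concentrated food if they differ. Next, measure exits on both K-NAA and IAA, including solvent controls and untagged animals. Phenotypes can differ with no consistent winner, so a negative result on one remains provisional.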